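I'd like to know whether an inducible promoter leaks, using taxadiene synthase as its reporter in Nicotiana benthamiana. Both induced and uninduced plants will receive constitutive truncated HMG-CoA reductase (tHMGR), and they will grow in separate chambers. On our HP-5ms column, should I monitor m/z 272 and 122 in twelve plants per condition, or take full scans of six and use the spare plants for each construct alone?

Stray inducer would be most people's concern, but separate chambers deal with that. What concerns me is that any signal arriving at the expected place will count as product. In a complex mixture, unrelated routes can lead to the same place, so activity appears where there is none. People selecting self-cleaving DNA find this when intact strands, folded up by leftover salt, run down a gel with the cut ones and get collected as catalysts.

For you, a leaf metabolite could be collected as taxadiene. Since your uninduced plants also receive the booster, a perfectly tight promoter could look leaky, and you might discard it.

Take the second option. In N. benthamiana, HMGR, and above all tHMGR, raises a native compound that elutes roughly 0.1 minute before taxadiene and shares m/z 272, 257, 122 and 107. More plants will not distinguish them. Scan m/z 30–300 and use the tHMGR-only leaves to locate that compound by its additional ions, 218, 203, 175 and 147. Mix their extract with one from induced synthase-only leaves, and adjust the oven programme until you get two separate peaks. Call the promoter leaky only if uninduced plants show the resolved taxadiene peak and tHMGR-only plants lack it.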